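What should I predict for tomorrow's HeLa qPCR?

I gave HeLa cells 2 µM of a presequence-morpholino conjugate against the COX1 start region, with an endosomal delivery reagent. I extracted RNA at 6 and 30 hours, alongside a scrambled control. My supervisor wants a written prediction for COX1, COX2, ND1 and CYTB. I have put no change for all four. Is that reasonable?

Predict an early, large drop in COX1, with the other three steady. This can happen in cultured human cells even though morpholinos cut nothing. Your prediction would fit isolated mitochondria.

Calculate ΔCt as COX1 Ct minus reference Ct, subtract the control's ΔCt, and report 2^(−ΔΔCt). Do this with a nuclear reference and each of your other three transcripts. Agreement, plus unchanged mitochondrial DNA, points to selective depletion rather than general toxicity. Results across labs are mixed, so verify both direction and size in your HeLa stock.

Prove the block separately by labeling nascent mitochondrial proteins under emetine. Do that for any future target too, since some mRNAs stay level when silenced.

Your scramble doesn't test binding, so add an oligo pairing about 200 nucleotides downstream and confirm that synthesis and RNA survive. Measure both with thiamphenicol as well, with and without your conjugate. Lost translation may explain the depletion, but don't count on the drug copying it. Labs see decreases, increases or no change with ribosome inhibitors, and the disagreement is unexplained.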